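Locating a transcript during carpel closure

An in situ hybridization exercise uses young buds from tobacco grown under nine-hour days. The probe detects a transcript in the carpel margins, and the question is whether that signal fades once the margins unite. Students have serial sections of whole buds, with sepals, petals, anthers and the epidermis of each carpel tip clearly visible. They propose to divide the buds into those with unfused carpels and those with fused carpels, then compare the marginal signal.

This grouping is appropriate. Unfused carpels become misleading when they stand in for an anther stage, because they stay open both before and after the inner tapetum forms. Here the event of interest is carpel fusion itself, and it is visible in the sections that carry the signal. Nothing is being inferred about another organ.

Proceed as proposed. Call tips unfused while their epidermises remain distinct, and fused once that boundary is lost. Compare signal between identically processed groups, include a sense-probe control, and count each bud once.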